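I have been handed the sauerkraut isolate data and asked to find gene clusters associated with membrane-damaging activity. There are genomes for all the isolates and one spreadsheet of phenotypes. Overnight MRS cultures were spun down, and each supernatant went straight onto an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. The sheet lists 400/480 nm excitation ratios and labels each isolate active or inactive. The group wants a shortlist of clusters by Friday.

My shortlist will only be as good as those labels. Spent MRS is probably near pH 4 and full of lactate, which can dim pHluorin2 and erase both excitation peaks despite that much MES. The quotient could then land anywhere. I might have producers in my inactive group as well as false hits, and either would weaken a real association. Two wavelengths cannot show me whether the trough survived, so I need a rerun that includes the negatives.

I will bring the supernatants to pH 6.2 with NaOH and repeat the 30-minute exposure, alongside sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls. I will read 520 nm emission after excitation at 400, 440 and 480 nm. A well earns a label only if F440 < (F400 + F480)/2. Failures stay missing until I have checked their pH and retested.

Scaling valid ratios from nisin (0% intact) to medium (100%), I will confirm anything at or below 50% with fresh supernatant. Since the frequency of collapse is unknown, I will also scan raw and neutralized controls. Then I can compare genomes.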